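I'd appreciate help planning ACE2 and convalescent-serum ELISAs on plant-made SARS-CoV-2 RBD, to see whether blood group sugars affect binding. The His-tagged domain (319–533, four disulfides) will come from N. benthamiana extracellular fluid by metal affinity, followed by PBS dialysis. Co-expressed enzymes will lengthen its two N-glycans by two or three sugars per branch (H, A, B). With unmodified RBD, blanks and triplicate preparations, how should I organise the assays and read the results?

The protein sequence is identical in all four versions, so a reproducible binding difference should reflect the sugars. Confirm the glycoforms with anti-H, anti-A and anti-B reagents, coat equal amounts, and check coating with anti-His. Titrate ACE2 and each serum against all four on the same plate with blanks, treating your three preparations as the replicates. Compare half-maximal binding concentrations for ACE2 and titres for sera. ABO-type the donors and include pre-pandemic sera of matching groups.

Could longer glycans instead change binding by misfolding the domain? They would have to disturb a structure that has already formed. The RBD folds and closes its four disulfides in the endoplasmic reticulum, whereas these sugars are added later in the Golgi. They sit on the flexible outer ends of existing glycans at N331 and N343, away from the ACE2 contact surface. That makes a meaningful folding change unlikely.

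You can therefore read differences as effects of the sugars. I expect similar ACE2 curves for all versions. Sera should show extra binding according to their natural blood group antibodies: group O to A and B, group A to B, group B to A, and group AB to neither, although strong anti-RBD responses may mask the increment. Use H-RBD as the closest comparator for A and B. The same pattern in pre-pandemic sera would identify the extra signal as blood group recognition independent of infection.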